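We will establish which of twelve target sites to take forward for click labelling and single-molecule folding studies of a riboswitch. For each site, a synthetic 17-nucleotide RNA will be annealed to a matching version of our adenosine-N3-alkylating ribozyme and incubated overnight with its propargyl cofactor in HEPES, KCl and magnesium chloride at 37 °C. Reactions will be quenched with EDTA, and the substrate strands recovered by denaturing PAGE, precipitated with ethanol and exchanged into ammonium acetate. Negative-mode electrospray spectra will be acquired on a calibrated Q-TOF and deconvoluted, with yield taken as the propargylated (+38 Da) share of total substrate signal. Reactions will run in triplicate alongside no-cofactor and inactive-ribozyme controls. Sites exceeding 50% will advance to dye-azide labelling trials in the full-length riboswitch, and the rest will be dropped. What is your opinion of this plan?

Taking the +38 Da share as the yield assumes that modified and unmodified strands reach the detector in their original proportions. Ionisation bias is unlikely to upset this much, since one small substituent changes little on a 17-nucleotide polyanion. Potassium is a more specific worry, because replacing a proton with potassium also adds about 38 Da. However, ammonium exchange should suppress that adduct, and both negative controls would reveal what remains.

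The stability of the product is harder to dismiss. Alkylation at N3 gives adenosine a positive charge, weakens its glycosidic bond and makes the pyrimidine ring susceptible to hydrolytic opening. Ribose slows base loss relative to deoxyribose, but does not abolish it. Heating in loading buffer, running a warm, mildly alkaline gel and eluting the band all give the product opportunities to decay, and electrospray can dislodge the alkylated base as well. Abasic, hydrated or cleaved strands would no longer count as +38 Da. The added charge may also shift the product on the gel, so a narrowly cut band could favour unreacted substrate.

These losses all lower the apparent yield, and neither control can expose them because neither contains product. As a rough illustration, a site with 70% conversion would read about 47% if a third of its adduct lost the base. With a fixed 50% threshold, that site would be discarded even though it might label well when clicked promptly. Decay during the overnight incubation is a real limit on usable yield, but decay during analysis is irrelevant to the intended application.

One change is therefore advisable: base advancement on an aliquot that is desalted cold to remove cofactor and EDTA, clicked immediately with the dye azide, and quantified by gel shift as a share of all substrate-derived RNA, without heating before loading. The mass spectra then serve to support product identity. The size of the loss is uncertain, but its direction is fairly clear, and the present plan risks rejecting useful sites.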